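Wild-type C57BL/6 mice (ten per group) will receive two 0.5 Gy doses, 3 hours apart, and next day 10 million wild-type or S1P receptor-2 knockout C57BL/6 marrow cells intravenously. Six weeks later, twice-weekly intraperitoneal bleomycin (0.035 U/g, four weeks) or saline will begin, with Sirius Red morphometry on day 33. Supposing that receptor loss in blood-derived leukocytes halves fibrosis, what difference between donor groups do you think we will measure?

You will probably measure little or no difference between donor groups, perhaps a reduction of roughly 5 to 15%, even if receptor loss really does halve fibrosis.

The reason is the radiation dose. Two fractions of 0.5 Gy total only 1 Gy, about a tenth of what is normally used to ablate C57BL/6 marrow. A large share of the host stem cells will survive and recover. The matched donor cells should not be rejected, but ten million of them must compete with a resident marrow that started at a few hundred million cells. As a rough estimate, donors might supply 10 to 30% of blood leukocytes, and possibly fewer. Waiting six weeks will not fix this, because the knockout cells have no known advantage that would let them take over.

Most leukocytes entering the injured lung will therefore carry the receptor in both groups. If protection scales with the knockout fraction, 20% chimerism turns a 50% reduction into about 10%. With ten mice per group, that would be lost in the usual scatter of bleomycin fibrosis, and you could wrongly conclude that the leukocyte receptor is irrelevant.

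Check whether 0.5 Gy was meant to read 5 Gy. Use two fractions of about 5 to 5.5 Gy, as established for your irradiator, and distinguish donor from host with CD45.1 and CD45.2. Confirm about 90% or greater donor myeloid chimerism before starting bleomycin.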